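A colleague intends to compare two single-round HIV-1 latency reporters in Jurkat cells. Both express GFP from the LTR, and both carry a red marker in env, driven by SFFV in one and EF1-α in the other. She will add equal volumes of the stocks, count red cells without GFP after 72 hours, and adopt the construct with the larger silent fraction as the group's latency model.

This plan may reward an artifact. Either cassette, lying between the tat/rev exons, can starve the provirus of Tat and Rev and so silence it. Reports from different labs disagree, so she should transfect both constructs beside the unmodified parent and measure spliced tat and rev by RT-qPCR, normalized to gag. Similar levels mean a design can stay. Much lower levels mean moving its cassette downstream of the second coding exons and retesting. Since heavier inocula can shrink the silent fraction, she should then titrate both and choose at matched total infection.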